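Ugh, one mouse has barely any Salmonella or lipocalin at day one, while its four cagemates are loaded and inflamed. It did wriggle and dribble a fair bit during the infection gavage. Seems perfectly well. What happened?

Most likely it just didn't get the full dose. The dribbling fits, and four inflamed cagemates show that the inoculum was good. With few Salmonella in the gut, you'd expect low lipocalin too.

The other real possibility is that its streptomycin dose fell short. Properly pretreated mice are usually colonized by even a small inoculum, so check the notes from that gavage as well. A poor pellet or plating slip is less likely, since both readouts agree.

If the experiment runs on, plate a fresh, weighed pellet tomorrow and repeat the lipocalin. An underdosed mouse will often catch up within a day or two, helped by eating its cagemates' feces. If it stays low, its microbiota probably survived or has recovered. If today is the endpoint, plate cecal contents and fix some tissue.

A bright mouse breathing normally a day later is unlikely to have a gavage injury, but call the vet if you see labored breathing, neck swelling or hunching.

I wouldn't redose it, since its timing would no longer match the others. Record the incomplete gavage, and if you exclude it, report that as the reason, ideally showing the results both ways. Next time, get a firm scruff with the head and body in line, keep the volume to 100 µL and pause briefly before withdrawing the needle. A spare mouse per group and an exclusion rule set in advance make these much less painful.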